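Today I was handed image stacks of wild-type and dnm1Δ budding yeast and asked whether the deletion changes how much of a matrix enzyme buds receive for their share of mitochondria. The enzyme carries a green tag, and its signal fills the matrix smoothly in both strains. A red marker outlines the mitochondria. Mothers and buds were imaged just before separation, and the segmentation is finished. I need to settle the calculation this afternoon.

Seeing dnm1Δ in an inheritance experiment makes me stop and think about shape. These cells keep fusing their mitochondria and form nets. When the cargo is a handful of aggregates, nets concentrate them and can mask a retention defect. Dividing by volume then fails, and I would need tubular dnm1Δ fzo1Δ cells to examine the role of remodeling.

This enzyme, however, is spread smoothly through the matrix in both strains. There are no discrete bodies for a net to gather, so the amount inherited should follow the volume inherited. Ordinary volume normalization suits the question, and the two strains I have are enough.

I will subtract background and calculate each bud's fraction of the total green signal in its mother and bud pair. I will divide that by the bud's fraction of the pair's mitochondrial volume. A value near one means proportional inheritance. Then I will compare strains using independent cultures as replicates, and report the volume fractions alongside, so that any difference in mitochondrial delivery is visible too.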